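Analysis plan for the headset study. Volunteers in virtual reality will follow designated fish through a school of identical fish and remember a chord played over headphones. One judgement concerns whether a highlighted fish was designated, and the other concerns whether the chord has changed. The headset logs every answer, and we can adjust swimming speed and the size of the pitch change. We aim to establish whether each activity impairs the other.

The primary analysis will use trials in which both activities span the same interval. The chord will sound while the target fish are marked. After the swimming period, the test chord and highlighted fish will be presented together. Only afterwards will a random prompt request one answer.

We will not insert the swimming task into a longer chord retention period. Participants could favour the fish while auditory memory absorbed the loss, making tracking seem independent. Matching difficulty or collecting the fish answer first would not remove that imbalance.

Both tasks will be individually calibrated to settle near 75% correct, with identical stimuli in single-task blocks. We will collect about 250 answers per task and load per person, and fit individual logistic regressions containing task, load and their interaction. Cost is the log odds of success alone minus the log odds when combined.

We will claim mutual interference only if both costs are reliably positive, without attributing it specifically to storage. Because support comes from limited, purely visual work, we will inspect ceilings and individual patterns. A one-sided cost will prompt checks of timing and priority.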